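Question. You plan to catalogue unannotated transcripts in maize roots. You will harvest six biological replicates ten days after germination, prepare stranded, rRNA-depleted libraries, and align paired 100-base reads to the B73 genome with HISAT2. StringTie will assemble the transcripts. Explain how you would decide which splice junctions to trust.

Model answer. The introns will be inferred from short reads, many of which come from sequence that occurs repeatedly in the genome. Whenever a program may split a read to improve its score, a second, similar copy offers it a false solution. A read that differs slightly from its true source can fit better with one half on each copy, and the gap is reported as an intron.

Maize is full of transposons, and rRNA depletion retains unspliced RNA containing them. The catalogue will therefore probably gain transcripts that no root makes.

HISAT2, like STAR, produces these junctions systematically. They can have canonical motifs, good overhangs and support in all six replicates, so I would judge them by flanking similarity and genomic copy number. I would run EASTR on each alignment before StringTie. It aligns 100-base windows centred on the two splice sites, keeps junctions with no similarity, and checks the others for repeated genomic hits or a contiguous match to the joined sequence. I would remove alignments supporting flagged junctions and screen the guide annotation too. Finally, I would confirm that removals are mostly unannotated and inspect any losses in tandem gene families.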